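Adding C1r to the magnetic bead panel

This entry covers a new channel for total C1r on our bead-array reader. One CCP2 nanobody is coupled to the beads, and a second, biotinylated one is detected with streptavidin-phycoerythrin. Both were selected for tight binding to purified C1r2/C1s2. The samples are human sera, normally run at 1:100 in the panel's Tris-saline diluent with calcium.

A quick run in panel diluent could report normal sera as nearly devoid of C1r. Calcium holds the protein within C1, where these epitopes are probably covered, whether capture happens on beads or plates.

1. Give C1r its own wells, using calcium-free PBS with 5 mM EDTA, 0.5% BSA and 0.05% Tween-20. This step matters most, because chelation takes C1 apart. Affinity for tetramer lacking C1q does not establish access in serum.
2. Make the 1:100 dilution and all later ones in this buffer. Dilution alone can leave C1r undetectable, even when calculations predict dissociation.
3. Prepare calibrators identically, so that their binding conditions match.
4. Test serum and purified C1r with and without EDTA, because support for this treatment is limited and your beads need their own check. Fluorescence that rises only for serum indicates unmasking.
5. Require agreement between dilution-corrected results, since a spike can recover well while native C1r remains concealed.
6. Keep this diluent away from channels measuring intact C1, because it dismantles their analyte.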